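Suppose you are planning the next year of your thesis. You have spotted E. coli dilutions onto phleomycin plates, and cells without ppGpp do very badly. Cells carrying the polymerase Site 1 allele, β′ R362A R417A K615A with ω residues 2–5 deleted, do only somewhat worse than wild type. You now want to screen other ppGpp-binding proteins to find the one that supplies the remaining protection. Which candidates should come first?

Put Site 1 first, because you haven't excluded it. Your allele was designed from low-resolution structures and leaves most of the guanine pocket standing, so it may still bind ppGpp. You could spend that year chasing protection that comes from polymerase itself.

Make β′ K615A I619A D622A Q623A, and leave ω alone. Check with radiolabeled ppGpp that its elongation complexes have lost the binding you see in wild type, then repeat your plates. Expect nearly null sensitivity. Only the gap that remains gives you a reason to screen.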